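Thick actin bundles appear in the fat cells of fly pupae expressing Utrophin-GFP. This fluorescent label is supposed to reveal the machinery of migration, but it slows the cells, probably by stabilising that machinery. An animal built to make a process visible may thus perform it differently.

**Exercise**

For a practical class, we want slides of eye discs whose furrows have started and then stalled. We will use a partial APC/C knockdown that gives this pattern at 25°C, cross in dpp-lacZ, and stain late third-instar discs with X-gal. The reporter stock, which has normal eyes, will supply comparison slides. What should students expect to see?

**Solution**

Here dpp-lacZ corresponds to the actin label, and furrow behaviour to migration. The analogy only raises the suspicion, but this particular reporter is known to be capable of enhancing partial APC/C depletion while leaving controls normal. Nobody has established why. Students may find blue staining but no furrow, and mistake a progression defect for an initiation failure.

Testing healthy animals, which exposes the actin label, would miss this. Run a pilot at 25°C with driver alone, driver plus reporter, driver plus RNAi, and all three together. Score furrows by morphology and photoreceptors by Elav. If the reporter worsens the knockdown, make the slides from reporter-free discs, showing Dpp activity with phospho-Mad.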